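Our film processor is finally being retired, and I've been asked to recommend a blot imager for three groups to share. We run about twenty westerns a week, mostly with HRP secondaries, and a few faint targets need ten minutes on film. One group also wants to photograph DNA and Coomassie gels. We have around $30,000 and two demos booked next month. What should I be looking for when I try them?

The deciding test is whether it detects your faintest targets as well as film does. A cooled camera system with UV or blue light and white light illumination should cover all three groups. Bio-Rad ChemiDoc, Azure and iBright models are worth getting quotes for.

At each demo, I would do the following:

1. Run duplicate blots with a twofold dilution series of your hardest target. Compare ten minutes on film with one, five and ten minutes on the imager, using fresh substrate and identical timing.
2. Check that faint bands remain measurable without saturating strong ones, and that doublets stay resolved at the binning you need.
3. Image real DNA and Coomassie gels, including your largest, and confirm which trays and filters are included.
4. Have someone from each group acquire an image, overlay the markers and export a raw 16-bit TIFF unaided.
5. Get the full price, including analysis software for everyone, warranty and annual service. Ask about demo units and multiyear coverage.

If sensitivity is similar, choose on ease of use and local support. Near-infrared fluorescence is useful for measuring phospho and total protein together, but an upgrade option is enough for now.

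Bring a high-sensitivity, long-duration substrate too, since it often closes any gap with film, and keep the processor until both demos are finished.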